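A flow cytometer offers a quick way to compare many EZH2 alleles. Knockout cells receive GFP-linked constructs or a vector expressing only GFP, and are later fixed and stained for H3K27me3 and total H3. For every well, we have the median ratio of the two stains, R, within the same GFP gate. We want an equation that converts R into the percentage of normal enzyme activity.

The natural first move is to subtract the GFP-only well and divide by the remaining wild-type signal. That assumes all wells share a background. However, EZH1 protein can climb when EZH2 is absent and recede when any assembling EZH2 returns, including inactive protein. Matching GFP does not remove this difference.

Let D be the background in rescued cells and K the contribution of wild-type enzyme. With linear staining, an allele of fractional activity a reads D + aK. GFP-only cells read D + fK, where f represents their apparent compensation. The usual calculation therefore returns (a − f)/(1 − f). If f were one quarter, a half-active allele would score one third.

To isolate D, we need rescued cells with a = 0. Add catalytically dead EZH2 to each replicate and use:

Activity (%) = 100 × (R_allele − R_dead)/(R_WT − R_dead).

This holds only for proteins with matched expression and normal assembly, so check by blotting and co-immunoprecipitation. The EZH1 link is correlative, from a single line, and f has no established size. Scoring your GFP-only well with this equation measures it.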